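Seeing stimulated immune cells shed cholesterol into mouse serum, a hasty reader would credit much of it to the transporter ABCA1, as with human serum. Its share is actually about a tenth, possibly because mouse serum offers less of its preferred cholesterol carrier. Expectations formed on one kind of sample make the next seem more similar than it is.

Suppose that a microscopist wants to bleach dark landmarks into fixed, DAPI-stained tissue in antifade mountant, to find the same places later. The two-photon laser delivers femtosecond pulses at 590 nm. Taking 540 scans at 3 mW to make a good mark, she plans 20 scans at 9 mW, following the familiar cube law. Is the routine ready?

Her shortcut also relies on a figure from elsewhere, with other dyes in place of human serum. It credits extra power with too much effect, so her marks will be fainter than intended, and may be impossible to find.

Mounted DAPI at this wavelength bleaches with a power exponent above 1 but no higher than 2. The reason is unknown and the data are sparse, but tripling power should speed fading only 3–9 times, not 27. She should allow 60–180 scans, and, since she wants bleaching, schedule for 180. Before marking valuable tissue, she should follow the fading at 9 mW on a spare field and count the scans needed.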